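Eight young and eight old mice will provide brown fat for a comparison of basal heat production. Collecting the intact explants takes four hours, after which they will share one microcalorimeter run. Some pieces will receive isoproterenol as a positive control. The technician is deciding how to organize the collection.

Brown fat's basal heat depends on its temperature while waiting, even after rewarming.

Where should these explants wait? Put them straight into nutrient-containing DMEM at 37 °C, which keeps output near fresh levels for up to six hours.

Why not use ice? Chilling can cost about half the baseline, even in mitochondrial preservation buffer.

Would a strong positive control prove preservation? No, because stimulated output survives chilling. Since modest warm-holding losses remain possible, divide held basal heat per gram by that of fresh, age-matched tissue and inspect the confidence interval.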